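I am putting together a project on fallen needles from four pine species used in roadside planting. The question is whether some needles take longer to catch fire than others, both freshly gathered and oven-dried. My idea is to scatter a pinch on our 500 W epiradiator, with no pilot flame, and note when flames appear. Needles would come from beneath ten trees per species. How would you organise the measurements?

First make sure that there will be a delay to measure. Grass leaves ignite the moment they land on a 500 W epiradiator disc, which erases any comparison between species. For South African grasses, raising the sample on mesh solves this. Whether pine needles behave the same way is unsettled, so take the grass arrangement as your starting point and check it briefly.

1. Divide each tree's collection. Keep half sealed for testing within 48 hours, and give the rest at least 48 hours at 70 °C.

2. Replace the pinch with a weighed 0.2 g of needles cut to 2 cm. With grasses, lighter samples sometimes do not light.

3. Secure a piece of 2-mm wire mesh 1 cm above the heater face, and check that the needles stay on it. Establish an upward airflow of 0.1 m/s and a thermocouple reading of 370–400 °C at the unloaded mesh.

4. Record video at 25 frames per second. Multiply the frames between placement and first flame by 0.04 to get seconds. Note how long placement itself takes.

5. Do the check with your driest and your wettest needles, about five samples of each on the mesh and five of each on the disc. Grasses take about one to four seconds on the mesh, but your needles may fall outside that range.

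6. Choose one position for the whole project. The disc will serve if both kinds of needle give repeatable delays well beyond the placement time. If they flare on contact, choose the mesh, confirming from the same footage that they ignite there after a readable interval.

7. Test all trees in shuffled order. Log any failure to ignite separately, and take dry delay away from fresh delay for each tree to isolate the effect of moisture.

Go into the check with the mesh as your default, then compare the four species in the chosen position, treating each tree as one replicate.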